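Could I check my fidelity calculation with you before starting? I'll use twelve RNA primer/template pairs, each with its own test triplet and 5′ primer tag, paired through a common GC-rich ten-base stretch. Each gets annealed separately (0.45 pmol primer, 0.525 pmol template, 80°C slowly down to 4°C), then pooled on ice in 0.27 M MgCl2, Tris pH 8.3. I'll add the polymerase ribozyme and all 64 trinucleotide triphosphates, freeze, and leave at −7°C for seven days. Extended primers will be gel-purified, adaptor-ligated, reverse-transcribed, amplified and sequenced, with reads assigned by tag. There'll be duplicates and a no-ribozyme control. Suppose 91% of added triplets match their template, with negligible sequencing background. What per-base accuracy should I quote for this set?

Assigning reads by tag relies on each primer keeping its template, so I first wonder whether the shared pairing stretch permits swapping. That would make correct copies look wrong. However, your primers are annealed separately with excess template and pooled cold. A GC-rich ten-base RNA duplex in this much magnesium should dissociate extremely slowly at −7°C, even relative to a week. Freezing concentrates the spare templates, but they have no designed toehold for invasion. Several percent of primers would have to swap before extension to shift per-base accuracy by one point, which I think is unlikely.

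The usual cube-root conversion also assumes independent errors, as though bases were added singly, whereas yours arrive in threes. It gives 0.91^(1/3), or 96.9%. If every wrong triplet contains one mismatch, direct counting gives 97.0%, and even if a fifth contain two, it gives 96.4%. Pairing should strongly favour single mismatches over multiple ones, so the approximation is adequate.

I would quote about 97% per base, alongside the measured 91% per triplet, for incorporated triplets on these twelve templates under these conditions. Your reads will also let you confirm that figure by counting mismatched bases directly.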